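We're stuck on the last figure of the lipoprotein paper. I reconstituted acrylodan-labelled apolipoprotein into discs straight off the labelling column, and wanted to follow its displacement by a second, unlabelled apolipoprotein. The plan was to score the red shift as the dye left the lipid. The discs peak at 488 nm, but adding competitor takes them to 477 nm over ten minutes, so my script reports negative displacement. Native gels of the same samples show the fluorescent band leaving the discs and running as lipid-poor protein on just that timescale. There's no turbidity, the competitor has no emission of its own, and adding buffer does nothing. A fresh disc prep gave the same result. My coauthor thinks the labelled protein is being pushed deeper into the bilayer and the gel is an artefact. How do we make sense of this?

Your gel is probably right, and acrylodan is simply bluer on the lipid-poor protein than on the discs. Off lipid, apolipoproteins often bury their hydrophobic faces in helix bundles or oligomers, which can shelter a dye better than the hydrated edge of a disc. Because you reconstituted straight off the column, you seem to be missing the lipid-free spectrum that would show this.

Deeper insertion could cause a blue shift, but would not readily explain the band leaving on the same timescale. I'd settle it as follows:

1. Record the labelled protein without lipid, at the same concentration and temperature in assay buffer. A peak at or just below 477 nm would account for your result. Make sure it is refolded if you labelled in denaturant.
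2. If that spectrum is redder, add competitor without lipid. A blue shift now suggests mixed oligomers, making this mixture your proper endpoint. A dilution series of labelled protein alone will test for self-association.
3. Separate the final reaction by size-exclusion chromatography and scan the fractions, which tests your coauthor's idea without a gel. Displacement puts the blue emission with lipid-poor protein, whereas deeper insertion keeps it with the discs. Run both standards and assay phospholipid, since oligomers can elute near discs.

If these support release, change the script to use intensity at one wavelength where the states differ well. The fraction displaced is (F − Fdisc)/(Ffree − Fdisc), using references at matched concentration, and this works in either direction. Better still, fit each spectrum as a sum of the two references, where systematic residuals would flag an intermediate. Avoid peak position, which overweights the brighter state, and don't assume the plateau means complete release.

For the figure, show the reference spectra and the calibrated time course overlaid with the fraction released on the gels. If two references cannot describe the spectra, quantify displacement by chromatography and present the shift as supporting evidence.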